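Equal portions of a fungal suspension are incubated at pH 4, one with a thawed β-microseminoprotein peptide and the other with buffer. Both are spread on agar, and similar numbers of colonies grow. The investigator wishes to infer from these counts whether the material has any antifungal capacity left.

Colonies equal cells plated multiplied by the fraction surviving. Survival stays near one whether peptide is degraded or blocked by calcium, the probable cause of reversible storage loss. Equal counts therefore cannot establish that the material is spent.

Premix peptide with equimolar EDTA to relieve the block. With N cells, survival e under EDTA, and survival p under freed peptide, independent action gives N × e × p colonies. A parallel EDTA-only tube gives N × e. Their ratio is p, so recoverable killing is 100 × (1 − p) percent. Obtain this ratio before declaring any lot inactive.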